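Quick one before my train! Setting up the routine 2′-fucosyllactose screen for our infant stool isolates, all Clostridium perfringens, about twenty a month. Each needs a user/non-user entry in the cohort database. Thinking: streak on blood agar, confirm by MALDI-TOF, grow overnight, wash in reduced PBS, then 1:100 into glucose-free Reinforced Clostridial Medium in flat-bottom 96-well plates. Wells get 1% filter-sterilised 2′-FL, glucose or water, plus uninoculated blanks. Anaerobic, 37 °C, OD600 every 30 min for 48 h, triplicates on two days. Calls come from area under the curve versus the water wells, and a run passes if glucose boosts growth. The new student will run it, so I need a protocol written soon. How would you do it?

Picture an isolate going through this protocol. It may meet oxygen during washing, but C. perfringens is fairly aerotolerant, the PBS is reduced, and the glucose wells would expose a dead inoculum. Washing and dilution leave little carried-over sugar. It then finds peptides, yeast extract and usually starch, so it grows without added sugar. The water wells measure that background, but what shows that a true user would rise above it? Glucose cannot, because 2′-FL needs extra enzymes. Every non-user entry therefore rests on the untested assumption that this one broth lets use show.

Reasoning takes us only that far. It has been found experimentally in this species that strains gaining nothing from 2′-FL in Reinforced Clostridial Medium can consume and ferment it in yeast-Casitone medium. Why is unsettled, and the evidence covers few strains, but our whole panel could be miscalled, and a second day would simply repeat the error.

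I would write in two changes. Run yeast-Casitone medium (10 g/L Casitone and 2.5 g/L yeast extract, made as YCFA without fatty acids) alongside your broth, with the same sugars and controls. Then check all 48-hour supernatants by thin-layer chromatography against the blanks and 2′-FL, lactose and fucose standards. The student should enter user, naming the medium, when depletion accompanies extra growth in either. Intact sugar in both, while a known user consumes it, means "use not detected". Anything else stays undetermined.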